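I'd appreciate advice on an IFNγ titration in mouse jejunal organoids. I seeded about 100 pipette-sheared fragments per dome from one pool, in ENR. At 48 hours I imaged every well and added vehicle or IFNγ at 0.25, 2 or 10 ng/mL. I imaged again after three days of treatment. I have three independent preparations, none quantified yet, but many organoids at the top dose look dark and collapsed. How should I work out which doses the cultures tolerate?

A hasty verdict that blamed the collapse on passaging damage would throw away the dose response you set out to measure. That explanation applies when IFNγ is added within minutes of shearing, when even 0.25 ng/mL reduces establishment. At that dose, the sensitivity has passed by 90 minutes. Your cultures spent 48 hours in ENR before treatment, so they had established before they saw any cytokine. Three days of exposure also falls short of the five at which a low dose can deplete stem cells. The standard comparison with vehicle is the right one.

1. Define a viable organoid before you score the images, for example by an intact epithelial outline without collapse. Hide the dose labels while scoring.
2. Count viable organoids in both sets of images. Divide each well's final count by its count at 48 hours, which allows for differences in starting number.
3. Divide that surviving fraction by the mean for vehicle wells from the same preparation. A value near one means that survival matched the control.
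4. Measure viable organoid area at both times, and compare the fold change with vehicle in the same way. Keep this apart from survival, since a dose can slow growth without killing. Where many organoids died, note that area describes only the survivors.
5. Average replicate wells within each preparation, and plot both measures against dose with all three preparations visible.
6. Choose the highest dose at which both survival and growth are consistently maintained. Describe it as tolerated for three days, as that is the exposure you tested.

Higher IFNγ doses can be toxic to fully recovered organoids. If the counts confirm your impression at 10 ng/mL, report it as toxicity to established cultures and use a lower dose for growth work. You can answer your question with the images you already have.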